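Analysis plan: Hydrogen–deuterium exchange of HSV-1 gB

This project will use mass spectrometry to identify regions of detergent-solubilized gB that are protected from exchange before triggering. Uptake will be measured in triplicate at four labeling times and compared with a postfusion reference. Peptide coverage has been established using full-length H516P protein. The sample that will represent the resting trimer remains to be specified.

We will use full-length S392C/A527C without prolines, alongside wild type, both extracted in DDM/CHS at pH 8. Exchange averages over molecules, and this disulfide fits the closed geometry, giving a uniform population. H516P is excluded because it would report on the open, primed intermediate: the closed and postfusion states each require an unkinked central helix. Wild type, expected to be about 80% closed, will guide interpretation near the cross-link, which distorts the 392 loop. Because prior evidence is limited, we will verify both samples by cryo-EM 3D classification before labeling.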